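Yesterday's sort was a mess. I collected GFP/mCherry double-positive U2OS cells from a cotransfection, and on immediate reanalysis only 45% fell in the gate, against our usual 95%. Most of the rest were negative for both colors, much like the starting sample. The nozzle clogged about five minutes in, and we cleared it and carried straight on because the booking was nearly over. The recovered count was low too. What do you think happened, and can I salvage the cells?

Most likely the clog shifted the droplet breakoff, so the drop delay was wrong for the rest of the sort. The instrument then deflected neighboring drops, which were empty or held random cells. That explains both the low count and contaminants resembling the starting sample. A misaligned side stream could have added to the losses. Dying cells can also lose fluorescence, so check whether the negatives have normal scatter and exclude DAPI. Carryover is possible if the sample line wasn't flushed before reanalysis.

The cells are probably salvageable. Keep them in complete medium with antibiotics and check attachment and fluorescence today. For imaging, you can use them as they are and score only double positives. For a bulk assay, re-sort within a day or two, since transient expression fades, and expect to lose perhaps half. If that leaves too few, transfect again. If you're making a stable line, expand them, with selection if available, and re-sort in about two weeks.

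Next time, filter through 35 to 40 µm mesh just before loading, and use a 100 µm nozzle with about 2 to 5 million cells per mL in calcium-free buffer containing 1% BSA and 2 mM EDTA. After any clog, change the collection tube, restore a stable breakoff and recheck the drop delay and side streams. The fresh tube protects everything you've already collected.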